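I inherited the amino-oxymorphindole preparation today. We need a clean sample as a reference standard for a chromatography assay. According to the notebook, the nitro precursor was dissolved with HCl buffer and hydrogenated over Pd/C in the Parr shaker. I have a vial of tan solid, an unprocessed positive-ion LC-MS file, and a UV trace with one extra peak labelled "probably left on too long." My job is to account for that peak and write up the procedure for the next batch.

I shouldn't accept over-reduction yet. This is a phenolic morphinan reduced in HCl, so it could have gained chlorine, probably on the phenol ring, even though Pd/C usually strips aryl chlorine. That is known from just one relative, so I need to check my own file. The amine is 390.18, and adding 33.96 gives 424.14. I'll look under the extra peak for that ion, with 426.14 at about one-third its height. If both are present, the fix is to change the acid, and I'll specify acetic acid and the free base.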